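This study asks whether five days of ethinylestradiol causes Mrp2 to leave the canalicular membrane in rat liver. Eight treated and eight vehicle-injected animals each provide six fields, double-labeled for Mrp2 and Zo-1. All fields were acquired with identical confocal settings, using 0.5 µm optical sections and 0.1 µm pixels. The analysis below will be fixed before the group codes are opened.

**Primary outcome.** We will calculate M/(N + F) from Mrp2 intensity summed on both flanks of each canaliculus. M spans 0.5 µm centered on each Zo-1 maximum, N spans the adjacent outer 0.5 µm, and F spans 1 µm of deeper cytoplasm. A decrease will indicate retrieval.

**Rationale.** The canalicular center is excluded because measures that rely on it discriminate less well. Its brightness probably depends on whether the section happens to include microvilli or lumen, whereas matched junction maxima identify in-focus membrane.

**Sampling.** Transects measuring 8 by 0.3 µm will cross straight, unbranched canaliculi perpendicularly. Eligibility rests solely on Zo-1, which must show flat tails, maxima separated by 0.8–2.5 µm and agreeing within 15%, and a minimum below 20% of the lesser maximum. The best 20–30 per field, ranked equally on symmetry and valley depth, will be analyzed.

**Inference.** A rank-sum test will compare animal means. Since support for this outcome is still limited, we will also examine agreement among vehicle animals and report whole-profile variance.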